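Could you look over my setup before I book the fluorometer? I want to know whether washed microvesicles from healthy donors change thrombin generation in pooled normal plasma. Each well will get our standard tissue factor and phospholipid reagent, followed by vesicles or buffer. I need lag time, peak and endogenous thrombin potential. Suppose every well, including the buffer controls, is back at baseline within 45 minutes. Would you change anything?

I would keep your setup. When washed vesicles are the only trigger, the plasma's tissue factor pathway inhibitor damps weak samples and their curves fail to finish. That calls for blocking the inhibitor with antibody and omitting both corn trypsin inhibitor and added phospholipid.

Your vesicles sit on top of a standard tissue factor and phospholipid trigger, which completes the curve in every well. All three parameters can be calculated, so blockade is unnecessary. Run the plate with your usual calibrators and compare the vesicle wells with the buffer controls.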